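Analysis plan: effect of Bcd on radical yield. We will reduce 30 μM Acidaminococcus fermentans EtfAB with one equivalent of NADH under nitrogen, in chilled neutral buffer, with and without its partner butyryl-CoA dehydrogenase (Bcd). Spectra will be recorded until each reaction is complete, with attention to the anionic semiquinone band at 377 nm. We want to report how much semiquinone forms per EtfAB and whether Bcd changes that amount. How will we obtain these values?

Yields will come from calibrated electron paramagnetic resonance (EPR). With Bcd present at pH 7.0 and 4 °C, absorbance at 377 nm barely changes, yet about one semiquinone forms per EtfAB, which is more than forms without Bcd. The trace alone would miss this radical. Binding probably weakens its absorbance, so fitting with free-protein spectra could also undercount it, although hydroquinone formation and NADH consumption may explain much of the flatness.

The primary measurement has four steps.

1. We will freeze matched endpoints with and without Bcd, preparing independent replicates of both because the size of the gain is uncertain.
2. We will prepare dithionite-titrated semiquinone standards at 5, 10, 20, 40 and 80 μM.
3. We will record all EPR spectra at 130 K under identical, nonsaturating conditions.
4. We will convert double integrals to concentrations using the standard curve, then divide by the EtfAB concentration.

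A separate test will look for an optical effect.

1. We will titrate EtfAB anaerobically with dithionite until its 377 nm peak is maximal, then mix it with Bcd at our working concentrations.
2. We will compare that spectrum with the sum of the separate spectra at the same concentrations. A drop of about 5% is possible.
3. We will repeat this with oxidized EtfAB. A change there too means that the effect is not specific to the radical.
4. If only the semiquinone mixture changes, we will compare it by EPR with equally concentrated unmixed semiquinone. A lower count means radical loss. An unchanged count points to an optical effect without identifying the flavin responsible.

If the spectra differ or the reaction trace is flat, as we expect, no yield will be taken from absorbance. We will report the effect of Bcd as the difference between the mean EPR yields, with its uncertainty.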